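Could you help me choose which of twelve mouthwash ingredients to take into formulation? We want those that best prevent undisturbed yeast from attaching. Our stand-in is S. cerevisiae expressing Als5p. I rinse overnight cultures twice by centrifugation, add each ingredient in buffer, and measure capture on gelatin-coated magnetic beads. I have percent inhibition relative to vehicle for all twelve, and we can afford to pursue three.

A ranking from these data could select ingredients that work on mechanically activated cells, whereas you care about undisturbed ones. Als5p responds to force, and even one pelleting with careful resuspension can increase attachment by more than half. Normalizing to vehicle will not cancel this if an ingredient affects the two states differently.

Rerun the panel on cultures grown in buffered synthetic medium, adding the ingredients directly and checking that they leave the pH unchanged. Take density from a spare sample. Transfer 1 mL portions slowly, with no spinning or vortexing, and add a bead for every ten cells. Give every tube the same shake at 170 rpm, lasting no more than ten minutes, then count as usual. Calculate inhibition as 100 × (1 − treated/vehicle), using unspun cells for both.

The pelleting effect has not been mapped across strains, so include vehicle cells spun and returned to their own medium, in triplicate from two cultures. Their ratio to unspun cells shows your artifact. Choose your three candidates from the unspun ranking.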